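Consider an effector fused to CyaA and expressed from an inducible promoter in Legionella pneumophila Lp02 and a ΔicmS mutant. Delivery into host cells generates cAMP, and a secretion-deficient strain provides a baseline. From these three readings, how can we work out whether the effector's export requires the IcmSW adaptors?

Induce early, harvest both strains in late exponential phase, and measure RalF in parallel. To see why, write a rough model of the signal:

cAMP = B + k × F × M × A.

Here B is background, k covers infection conditions, F is fusion abundance and M is the machinery's general export capacity. A is the fraction of export retained without IcmS, set to one for wild type.

With matched infections and equal fusion levels, k and F cancel:

R = (mutant cAMP − B) / (wild-type cAMP − B) = A × (mutant M / wild-type M).

Thus R measures A only when the capacities match. Growing both strains to stationary phase does not secure this, because DotL then falls in the mutant alone. General export appears to fall too, probably for want of DotL. In late exponential phase, independent effectors are exported normally, so M cancels.

For RalF, A is about one, so its R tests that cancellation directly. If it falls short, examine DotL, viability and the strain. If it is near one, read your effector's low R as dependence.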